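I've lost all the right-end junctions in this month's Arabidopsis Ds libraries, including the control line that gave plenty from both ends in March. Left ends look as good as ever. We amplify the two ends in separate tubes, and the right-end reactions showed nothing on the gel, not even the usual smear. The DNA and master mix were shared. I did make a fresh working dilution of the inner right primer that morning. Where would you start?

I'd start with that fresh dilution of the inner right primer. Good left ends clear the shared DNA and master mix, and losing the control line along with the smear points to a reagent used only on the right. The dilution may be too weak, made from the wrong tube or missing the primer altogether.

Remake it from the thawed, well-mixed stock, checking the label and arithmetic. Then repeat the inner PCR on the control line's saved first-round right-end product, comparing the suspect and new dilutions, plus March's if any survives. Include a water blank and a left-end positive. If you kept March's first-round product, run that with each dilution too.

If the new dilution restores the smear, rerun the inner PCR on your saved first-round products and carry on, with no need for new DNA. If only March's template works, the fault is earlier, so remake the outer right primer and check the first-round programme. If neither works, check the inner cycling conditions and reorder the inner primer, comparing the order with March's.

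Without saved products, test each right primer on control DNA against a genomic primer beside the known insertion. Either way, get the control working before you repeat the whole set.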